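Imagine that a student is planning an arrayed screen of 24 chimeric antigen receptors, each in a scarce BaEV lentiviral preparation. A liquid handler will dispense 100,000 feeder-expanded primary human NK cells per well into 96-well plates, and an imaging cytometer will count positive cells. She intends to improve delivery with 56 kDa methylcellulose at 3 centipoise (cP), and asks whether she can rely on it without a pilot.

**1. Can she go ahead without her own trial?**

Yes. Small cultures of feeder-expanded human NK cells receiving BaEV lentivirus are where the method is established, and it covers these receptor cargoes. Arraying the constructs and counting by imaging do not change those conditions. She can expect roughly five- to eightfold more transduction, with viability and killing not detectably affected.

**2. Would more vector, an enhancer or VSV-G serve her better?**

No. Spending five times as much of each preparation buys only about twice the transduction. Most commercial enhancers fall short of methylcellulose, and combining them with it brings no extra benefit. With VSV-G, thickening helps somewhat at low doses but leaves the NK ceiling where it was.

**3. What should she put in each well?**

She should look up the percentage of her grade that gives 3 cP, since the benefit declines at higher viscosity. For a 3% stock in IMDM, she needs 200 µL × that percentage / 3. Cells, vector and medium complete the 200 µL, with IL-2 at 100 U/mL. She should wash after 24 hours, resume expansion and image on day nine.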